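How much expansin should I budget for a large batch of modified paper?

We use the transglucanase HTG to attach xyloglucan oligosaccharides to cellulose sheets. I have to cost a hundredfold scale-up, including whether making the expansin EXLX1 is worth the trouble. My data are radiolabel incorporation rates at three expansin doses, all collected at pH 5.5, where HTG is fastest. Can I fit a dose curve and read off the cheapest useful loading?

Best answer: Hold off on the fit until you have varied pH. At HTG's optimum, EXLX1 may add almost nothing, although it helps clearly around 4.5 and moderately at 6–6.8. Your curve could tell you to omit a useful ingredient.

1. Set up plus and minus expansin at pH 4.5, 5.5, 6.0 and 6.8, with at least three replicates each. Verify the values in larger mock mixtures containing the protein storage buffers.
2. Include untreated paper and paper pretreated with 6 M NaOH, which is a much better HTG substrate.
3. Wet each 20 mg piece with 20 µL containing 0.4 µg EXLX1, or matched buffer. Add 10 µL containing HTG, 1 kBq acceptor, 0.45 M sodium succinate and 0.1% bovine serum albumin (BSA).
4. Incubate at 22°C, taking the enzyme dose and duration from a pilot of up to 24 hours so that every pH gives linear incorporation.
5. Stop with formic acid. Wash in 6 M NaOH for 12 hours at 20°C and one hour at 100°C, using alkali-resistant vessels and face protection. Rinse overnight in running water, dry and count.
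6. Subtract inactivated-enzyme blanks, then calculate the fold change and the absolute rate gain at each pH.
7. Where there is a response, check that it grows across 0, 0.4 and 0.8 µg expansin and survives excess BSA (16.7 mg/mL). Expansin alone should yield no product, and the benefit should disappear when soluble xyloglucan replaces paper.

Now collect your costing curve at that responsive pH. Compare its absolute rates with HTG alone at 5.5, because a large fold gain on a slow reaction may still make less product. This behaviour is known only from small reactions with unpurified proteins, so try an intermediate batch before committing the budget.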